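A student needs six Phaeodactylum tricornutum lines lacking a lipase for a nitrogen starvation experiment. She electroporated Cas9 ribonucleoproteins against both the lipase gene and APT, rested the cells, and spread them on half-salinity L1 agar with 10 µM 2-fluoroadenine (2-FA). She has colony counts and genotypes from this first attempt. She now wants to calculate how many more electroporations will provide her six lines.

Add 5 µg/ml adenine to the 2-FA agar and measure the yield again before scaling up.

**1. Why should she change the plates before doing the calculation?**

Freshly edited APT knockouts are recovered substantially better with adenine, so her present counts probably overstate the number of electroporations needed. Leaving it out looks reasonable, because knockouts lack the enzyme that salvages it, they make their own purines, and this dose harms wild-type cells. None of those facts predicts recovery on the selection plate, however. The drug still eliminates unedited cells when adenine is present. Why the supplement helps is unknown.

**2. How should she run the next attempt?**

She should rest the electroporated cells without selection for about two days so that existing APT protein can decline. Meanwhile, she prepares half-salinity L1 agar with 1.53 mg/L 2-FA and adds 5 mg/L adenine free base to half of it. She divides the whole transformation equally between the two media, using several cell densities. Guide-free controls go on both and should stay clear, while a small sample on plain agar checks viability. After two weeks or more, she counts and restreaks the colonies and genotypes both APT alleles.

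The split is worthwhile because direct evidence for the size of the benefit is limited, and neither the dose nor the rest period is an established optimum.

**3. How does she turn those results into a plan?**

For each medium, knockout yield equals colonies multiplied by the fraction confirmed as edited, divided by cells plated. Resistance reports only on APT, so she must also genotype both lipase alleles. Using the supplemented plates, she calculates:

Useful lines per electroporation = yield × cells plated per full electroporation × fraction of APT knockouts with both lipase alleles disrupted.

She divides six by this figure, rounds up, and allows a margin for variation between runs.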